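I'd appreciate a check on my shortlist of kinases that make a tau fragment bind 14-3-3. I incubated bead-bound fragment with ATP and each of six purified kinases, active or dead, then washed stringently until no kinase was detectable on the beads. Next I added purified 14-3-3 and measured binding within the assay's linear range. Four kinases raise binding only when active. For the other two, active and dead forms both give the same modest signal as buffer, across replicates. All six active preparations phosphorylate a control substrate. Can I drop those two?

The standard practice is to drop a kinase when its dead form performs as well as its active form, and the weakness of that rule is that a kinase can sometimes connect the partners itself. In a sensitive assay such as two-hybrid growth, that connection can produce a full response and hide an effect of phosphorylation. This requires the kinase to be there when the partners meet.

You washed yours away before adding 14-3-3, so it cannot serve as a connector. In agreement with that, the two dead enzymes leave binding at the buffer level, where an increase would have been measurable. The ordinary reading holds, and you can drop those two.

Record them as "no enhancement of binding detected under these conditions". For the remaining four, subtract the buffer signal, normalize to the amount of fragment on the beads, and rank them by the increase. Then confirm phosphate incorporation, map the sites, and repeat the binding assay with non-phosphorylatable fragments to learn which site is responsible.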